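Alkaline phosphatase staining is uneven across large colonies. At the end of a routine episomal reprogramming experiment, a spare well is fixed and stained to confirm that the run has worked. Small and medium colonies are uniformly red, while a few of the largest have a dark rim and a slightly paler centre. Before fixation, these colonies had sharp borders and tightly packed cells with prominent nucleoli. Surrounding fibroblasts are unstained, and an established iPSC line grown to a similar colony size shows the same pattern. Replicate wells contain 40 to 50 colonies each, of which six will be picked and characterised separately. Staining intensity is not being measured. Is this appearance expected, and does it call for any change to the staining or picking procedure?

Yes, this is expected, and neither procedure needs to change. Large colonies are densely packed in the centre, so fixative and substrate penetrate less easily there and the rim often stains darker.

The sharp borders, compact cells and prominent nucleoli argue against differentiation, the unstained fibroblasts show that the stain is selective, and your established line gives the same pattern at the same size. As you only need confirmation that the run worked, the spare well has done its job.

Go ahead and pick your six from the unfixed wells, where 40 to 50 colonies each gives you plenty of choice. Choose well-separated colonies with the same good morphology as usual, and keep each as a separate clone. It is worth picking soon, before the largest merge or start to differentiate, and keeping the source wells fed until the picks have attached and begun to grow. Your planned characterisation will then establish the quality of each line.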